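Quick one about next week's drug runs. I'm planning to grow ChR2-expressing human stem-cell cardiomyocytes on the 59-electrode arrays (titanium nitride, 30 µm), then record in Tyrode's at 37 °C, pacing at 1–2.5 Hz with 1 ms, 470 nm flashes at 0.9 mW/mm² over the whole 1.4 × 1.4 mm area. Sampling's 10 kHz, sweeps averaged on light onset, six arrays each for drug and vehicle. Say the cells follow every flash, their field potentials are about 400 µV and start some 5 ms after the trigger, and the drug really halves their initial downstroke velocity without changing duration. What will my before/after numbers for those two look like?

Both measurements depend on whether the averaged trace faithfully represents the cells. Light falling on an electrode can generate a voltage, and because that voltage is locked to the flash, averaging preserves it. An unchanged artefact overlapping the downstroke could dilute the apparent drug effect, or be picked as the steepest slope both before and after treatment.

For that to matter, the artefact would need a slope comparable to the biological one at the same moment. A 400 µV deflection developing over about a millisecond has a slope of roughly 400 µV/ms, or 200 µV/ms after the drug. Titanium nitride is a metallic conductor with a large interfacial capacitance, so its response to 0.9 mW/mm² should be modest. More decisively, the sharp transients occur as the light switches on and off, and the flash ends about 4 ms before the field potential starts. Any remaining tail should be small and slow, far short of the tens of microvolts per millisecond needed to shift the ratio appreciably. Repolarisation comes hundreds of milliseconds later and is safer still.

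Timing blur is the other consideration, since averaging sweeps with variable latency flattens a fast edge. It would take jitter approaching the width of the downstroke to matter. Whole-field illumination with reliable capture and a short latency should give tight timing at each steady pacing rate, and a constant drug-induced delay only shifts the waveform. Sampling every 0.1 ms is adequate for a millisecond-scale edge.

The numbers should therefore show the real effect. Downstroke velocity should fall to about 50% of baseline, field potential duration should stay near 100%, and vehicle should leave both near 100%. The slope search should begin after the flash, at around 2–3 ms, and comparisons should be made at matched pacing rates, because duration itself shortens with faster pacing.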